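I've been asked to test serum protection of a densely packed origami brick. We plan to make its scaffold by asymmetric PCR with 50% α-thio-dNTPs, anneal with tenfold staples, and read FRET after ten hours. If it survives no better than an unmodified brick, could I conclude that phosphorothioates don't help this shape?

That would be a negative from one heavy dose, and heavy doses can do enough harm to conceal a benefit. Bacteria can appear unmutable under strong ultraviolet yet mutate readily under weak, probably because of excessive killing. Here, misfolding could cancel protection, and I'd discard a useful method.

In small wireframes, survival peaks near 15–20% substitution, roughly doubling at ten hours. Their folding is impaired at 35% and poor at 50%, while PCR still works, and extra staples don't visibly help. For a brick this is only a suspicion, so I'd call the result inconclusive. I'll compare 0, 10, 15, 20 and 35% in one serum lot, image each before exposure, and choose by folding and survival.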